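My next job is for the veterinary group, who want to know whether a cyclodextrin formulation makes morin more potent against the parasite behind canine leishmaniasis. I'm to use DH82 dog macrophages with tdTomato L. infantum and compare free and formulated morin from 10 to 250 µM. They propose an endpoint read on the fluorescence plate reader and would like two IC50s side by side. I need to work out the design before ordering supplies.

The reader adds up all the light that gets through its emission filter, whether or not a parasite produced it. Morin raises that total from about 75 µM with L. amazonensis in RAW 264.7 cells, using 535/25 and 595/35 filters, and the dose response gets buried. Much of my range lies above that. I don't know the onset for dog cells, our optics or formulated morin, so a difference between my two curves could simply be a difference in background.

That makes microscopy my main measurement. I'll set up infected chamber slides for both preparations, with untreated infected controls and the matching vehicles, including empty cyclodextrin. After 48 hours I'll stain with Diff-Quik and tally amastigotes in 200–500 macrophages per culture.

For each culture, I'll multiply the percentage of infected macrophages by the mean amastigotes in an infected one. From that index I get inhibition as 100 × (1 − treated/control), and nonlinear regression gives each IC50. A preparation that never achieves half goes down as greater than 250 µM.

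I also want 48-hour macrophage toxicity for both, so that I can compare CC50/IC50. Extra potency would mean little if toxicity rose just as much.

The plate can run in parallel. It needs uninfected cells with every dose of each preparation and with each vehicle, put through exactly the same handling as infected cells. Wherever morin adds a signal that matters next to the parasites' own, I'll strike that dose from the fluorescence analysis. If the surviving doses can't give an IC50, I'll list only their percent inhibition.

Could I save the upper doses with a rinse or a subtracted blank? What evidence there is says no, although there isn't much, so I won't design around either. If the slides show a decline that the plate misses, I'll believe the slides. I'm ordering chamber slides and stain, and comparing the formulations by counts.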